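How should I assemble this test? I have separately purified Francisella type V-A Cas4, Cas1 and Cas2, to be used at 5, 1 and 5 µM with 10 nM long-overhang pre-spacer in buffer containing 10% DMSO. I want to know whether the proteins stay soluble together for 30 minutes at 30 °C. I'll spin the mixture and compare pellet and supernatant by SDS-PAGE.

Best answer: People often worry about additives upsetting protein assays, but you are reading bands on a gel, where this much DMSO is no obstacle.

Your tube does hold an enzyme alongside a partner that can suppress it, which matters whenever the readout depends on that enzyme's work. Here Cas1 can shut off Cas4's nuclease, so mixing everything at once gives no detectable integration of untrimmed DNA.

That may well happen in your tube, but you are measuring where the protein ends up. The DNA is at least a hundredfold scarcer than each protein, and you don't need any of it trimmed or integrated. Mix all three proteins and the DNA together, incubate for your 30 minutes, spin, and load equivalent fractions of pellet and supernatant beside an unspun sample.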